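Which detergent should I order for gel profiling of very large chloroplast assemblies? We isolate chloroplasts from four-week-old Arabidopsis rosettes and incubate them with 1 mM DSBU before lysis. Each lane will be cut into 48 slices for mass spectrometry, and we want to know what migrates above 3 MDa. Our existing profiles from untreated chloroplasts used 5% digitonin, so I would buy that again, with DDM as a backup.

A quick digitonin run would make large assemblies look scarce, because DSBU-treated chloroplasts mostly stay insoluble in it. DDM releases mainly material under 2 MDa. Order SDS, since your cross-links now provide the stability you wanted from a gentle detergent.

Keep the 1 mM DSBU, extract in 1% SDS for 20 minutes at room temperature, and clear at 20,000 × g for two minutes. Run a large-pore gradient gel without Coomassie, putting 0.1% SDS in the cathode buffer. Report masses as apparent, and check that the heavy signal disappears when DSBU is omitted.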